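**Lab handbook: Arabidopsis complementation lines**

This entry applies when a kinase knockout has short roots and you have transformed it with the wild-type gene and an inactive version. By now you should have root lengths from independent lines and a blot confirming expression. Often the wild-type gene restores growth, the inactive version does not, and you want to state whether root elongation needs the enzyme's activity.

1. **Compare at least two inactive substitutions with wild type and empty vector.** One mutant can be folded and phosphorylated yet lose non-catalytic functions, and extra lines only repeat that defect. Mammalian PKCα D463N binds ATP over 1,000-fold more weakly than wild type and behaves abnormally. The equally inactive D463H, weakened about 100-fold, mimics or exaggerates wild type. Be wary of mutating the ATP-binding lysine, which can also impair priming.

2. **Titrate ATP and ADP.** A thermal shift at one concentration can make very different binders look alike. For microscale thermophoresis, use 50–100 nM labeled full-length protein, 10 mM MgCl₂ and twofold nucleotide dilutions from millimolar levels. Without saturation, report a lower bound on Kd.

3. **Estimate occupancy as [ATP]/([ATP] + Kd).** This shows whether the affinity loss matters at cellular ATP levels, although it ignores competing ADP.

4. **Check regulation in seedlings.** Follow phosphorylation, turnover and fractionation after stimulation. Trust the mutant closest to wild type most, because it is the least likely to have additional defects.

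5. **Measure roots for every construct at matched protein levels.** Otherwise, scarce protein can pass for lost function.

6. **Interpret the set together.** Rescue by any inactive mutant means catalysis is dispensable under those conditions. Look for effects beyond wild type at native expression, since a gain-of-function allele could bypass a normal requirement. If all fail, including a normally regulated one, a catalytic requirement is better supported. Corroborate it with acute inhibition, bearing in mind that ATP-competitive compounds also change conformation. With only one failed mutant, report both lost catalysis and altered conformation as possible causes.

The PKCα cell evidence rests mainly on overexpression in one line, other labs' results are mixed, and occupancy is not a proven cause. Use steps 2 and 4 to check your own kinase before assuming histidine is best.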